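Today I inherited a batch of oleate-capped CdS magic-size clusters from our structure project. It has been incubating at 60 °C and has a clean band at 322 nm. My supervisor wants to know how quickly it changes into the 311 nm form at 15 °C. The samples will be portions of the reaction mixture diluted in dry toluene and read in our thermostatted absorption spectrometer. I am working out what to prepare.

Oleate would worry me if I had to isolate a powder. Purification can turn some of these clusters into ordinary quantum dots, which distort a structural analysis, and for that job I would synthesize with phenylacetate. Reports on that remedy are mixed, so I would verify it with spectra before and after washing. Here, however, the mixture goes straight into a cuvette with no purification. Oleate is fine for solution kinetics, and I'll use the batch I have.

1. I'll keep the stock at 60 °C and confirm that its absorption has stopped growing, so that cluster formation does not overlap with conversion.
2. I'll bring the holder and dry toluene to 15 °C, verify the liquid's temperature and record a blank. The glassware must be free of alcohol, which can favor the 311 nm isomer.
3. I'll add a small aliquot, keeping absorbance within the instrument's linear range, then cap, mix and start the clock. The first spectrum should show a band about 10 nm wide.
4. I'll collect full spectra every few minutes at first, spacing them out if the change is slow. The half-life could be anywhere from under an hour to a couple of days, so I need a flexible booking.
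5. I'll check that 322 nm falls as 311 nm rises, with no cloudiness or fresh absorption at longer wavelengths.
6. I'll try fitting the 322 nm absorbance to A(t) = A∞ + (A₀ − A∞)exp(−kt), where A₀ and A∞ are the initial and final values. If the residuals support first-order behavior, the half-life is ln(2)/k.
7. I'll repeat the run with fresh aliquots and report the spread along with solvent, dilution and temperature.

That will answer my supervisor's question without a new synthesis.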